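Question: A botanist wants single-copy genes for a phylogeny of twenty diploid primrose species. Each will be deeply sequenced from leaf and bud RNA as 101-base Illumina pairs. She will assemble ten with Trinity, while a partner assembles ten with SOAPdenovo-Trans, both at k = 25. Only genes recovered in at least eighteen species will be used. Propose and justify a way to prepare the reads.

Model answer: Confusion among gene copies from recent polyploidy is the familiar concern in plant phylogenies, but all these species are diploid.

More important is that one upstream decision will serve two different tools. Standardising seems fair, yet tools have different tolerances, and a uniform condition may leave one working well and the other struggling. Among proteases, caspase-8 can be dismissed as a poor cutter of gasdermin E because the standard buffer is near neutral, although it cuts much better, by an unknown mechanism, at mildly acidic pH.

The tempting standard here is a light trim for everyone. That slightly improves Trinity's completeness, but SOAPdenovo-Trans at k = 25 can recover only about half the conserved genes it otherwise would, probably because errors or adapters remain. Gaps would cluster in the partner's species, and the eighteen-species rule would then discard many good genes from the entire analysis.

Preparation should therefore follow the assembler. Correct all reads with Rcorrector and trim the Trinity samples lightly. Process the partner's with Trimmomatic, using adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even at the price of nearly a quarter of the reads. On such input, SOAPdenovo-Trans can be at least as complete as Trinity at k = 21 or with multiple k-mers, so compare those options by BUSCO on one shared species before assembling the rest.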